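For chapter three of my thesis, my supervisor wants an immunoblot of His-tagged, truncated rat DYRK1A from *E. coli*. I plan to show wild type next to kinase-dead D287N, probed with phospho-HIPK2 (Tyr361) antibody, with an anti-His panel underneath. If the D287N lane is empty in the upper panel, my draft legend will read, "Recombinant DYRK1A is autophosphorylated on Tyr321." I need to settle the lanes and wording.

Pairing wild type with D287N is customary, but D287N lacks all autophosphorylation, so its empty lane cannot tell me which residue gives the band. This antibody also detects bacterially expressed Y321F, where position 321 cannot be phosphorylated at all.

Any claim about the site would first need Y321F on the same membrane, prepared and loaded like the others, and signal above D287N would rule that wording out. For my two-lane figure, the legend will read, "Tyrosine autophosphorylation of recombinant DYRK1A, detected with phospho-HIPK2 (Tyr361) antibody."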